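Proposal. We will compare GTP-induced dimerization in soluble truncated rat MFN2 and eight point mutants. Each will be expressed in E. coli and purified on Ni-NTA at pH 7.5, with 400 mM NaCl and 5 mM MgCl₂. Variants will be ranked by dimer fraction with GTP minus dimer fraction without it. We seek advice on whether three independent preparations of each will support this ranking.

Review. The score subtracts a baseline assumed to lack a substance that the production system provides. Wherever that assumption fails, part of the real effect is subtracted too. Bacteria given yeast extract, for example, can make nearly as much butanediol without their intended feedstock, acetate, as with it, because the extract substitutes for it. The control reveals the trouble but cannot cure it.

Here the substitute would be nucleotide acquired during expression. Variants that retain it best could start most dimerized and score as the poorest assemblers. Replication would not correct that ranking.

In the proposed buffers, truncated human MFN2 carries host nucleotide and is mostly dimeric. The rat protein may well behave alike, so begin with a pilot preparation and examine a denatured sample by HPLC. If nucleotide is present, remove magnesium from the early steps, use 1 M NaCl for lysis and Ni-NTA, and dialyse overnight against 800 mM. Supply 5 mM MgCl₂ and 150 mM KCl only at gel filtration. Three preparations are then a reasonable start, provided that each is shown to be stable, monomeric and nucleotide-free before it is scored.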